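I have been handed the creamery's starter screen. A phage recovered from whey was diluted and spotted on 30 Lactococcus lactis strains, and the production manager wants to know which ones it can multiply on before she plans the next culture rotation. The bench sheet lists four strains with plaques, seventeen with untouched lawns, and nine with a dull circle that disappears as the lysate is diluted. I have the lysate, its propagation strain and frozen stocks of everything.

Her question is about progeny, and for those nine the sheet cannot answer it. A concentrated drop can damage cells without reproducing. Equally, a phage can reproduce too slowly to make a plaque before the lawn matures. If I pass all nine as non-hosts, I could recommend a starter that keeps seeding the vats. If I reject them all, I may waste useful cultures.

So I need to see whether phage numbers grow in liquid. I will give exponential cultures one phage per ten cells, which keeps the inoculum from hiding new particles, and incubate at 30 °C. Samples taken immediately and at 24 hours will be cleared of cells and counted on the propagation strain. I also need phage in sterile medium, phage with its usual host, and each starter alone, since lactococci often carry prophages.

I will run duplicates on two separate days and calculate log10(final titre / starting titre). Any repeatable gain beyond counting error and drift in sterile medium puts that starter on her host list. Until then, I am marking all nine as pending.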